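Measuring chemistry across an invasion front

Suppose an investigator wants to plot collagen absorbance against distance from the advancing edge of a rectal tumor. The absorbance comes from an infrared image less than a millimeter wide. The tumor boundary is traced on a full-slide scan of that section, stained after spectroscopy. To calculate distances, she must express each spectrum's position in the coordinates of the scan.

The profile is only as reliable as the registration. Mutual information (MI) between cluster labels is the natural criterion, but it measures predictability regardless of meaning. Stroma that consistently covers glass raises the score, drawing the image toward the section's margins. Merely naming a background class leaves this attraction intact.

Restricted mutual information adds the missing preference:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

The proportion b is background in both images, and m is background in just one. The last term vanishes at b = 0, and all logarithms share a base. Setting α = 0.25 gently discourages tissue–background overlap without prescribing any tissue pairing.

In practice, find spectral background from low integrated absorbance in uncorrected spectra. Find stain background from near-white pixels after subtracting the glass's optical density. On a common pixel scale, divide the foregrounds by k-means into about eight spectral and ten stain classes. Then maximize RMI across placements, counting background pixels throughout.

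Measure distances only when glands superimpose, m is small, and the solution withstands changes in α and class numbers.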